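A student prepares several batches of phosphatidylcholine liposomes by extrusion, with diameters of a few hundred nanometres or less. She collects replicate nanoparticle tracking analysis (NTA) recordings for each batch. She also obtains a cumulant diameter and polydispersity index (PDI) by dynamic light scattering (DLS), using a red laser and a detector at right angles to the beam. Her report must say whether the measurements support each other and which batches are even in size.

**Question 1. NTA counts particles, whereas DLS weights them by brightness. Should she convert her NTA results before comparing them?**

No, she should leave them number-weighted. Applying the thin-shell factor d⁴[sin(qd/2)/(qd/2)]², with diameter d and scattering vector q, brings the means no closer overall and typically gives a relative variance some 40% smaller than PDI. A batch could then fall just inside the usual uniformity limit of 0.1 despite a PDI close to 0.2. The factor probably acts as a window, emphasising sizes near 225 nm while discounting small liposomes and those near 350 nm. Nor can it replace particles that went untracked.

**Question 2. How does she get from the recordings to a verdict?**

First, she estimates the distribution by iterative maximum likelihood, beginning with all sizes equally probable. She stops when chi-squared between the observed and modelled mean squared displacement histograms changes by less than 1%. Direct track sizing tends to overstate the variance, while an imposed lognormal tends to lower it and is acceptable only with a comparable likelihood.

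Next, she normalises the counts as pᵢ = Nᵢ/ΣNᵢ. She sets m = Σpᵢdᵢ against the cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m² against PDI. Finally, she reports the replicates, identifies each weighting, and considers RV and PDI jointly before calling any batch uniform.

**Question 3. How much disagreement should concern her?**

RV normally lands within 0.05 above or below PDI, and sometimes 0.08 away. Her NTA mean will usually be 0–20% below the DLS value, although 25–40% is possible as PDI nears 0.3. Anything greater calls for monodisperse bead checks on both instruments and a search for aggregates.

These guides have a narrow evidence base and do not establish the true width. With another angle, another particle type or moments of inverse diameter, she should try both weightings against DLS on several preparations before choosing.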